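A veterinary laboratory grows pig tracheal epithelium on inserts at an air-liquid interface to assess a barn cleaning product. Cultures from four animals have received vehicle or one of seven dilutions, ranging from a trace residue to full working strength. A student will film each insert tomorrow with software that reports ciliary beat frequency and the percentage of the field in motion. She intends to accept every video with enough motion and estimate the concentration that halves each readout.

**1. Why is enough motion an inadequate reason to accept a video?**

The strongest solutions may kill the epithelium. Frequency and active area both derive from the same pixel fluctuations, so they can mislead together. Largely dead tissue can give substantial or rebounding values, possibly from debris or detached ciliated cells. These values can flatten or reverse the curve and make the cleaner look safer. Survival must be established independently before either readout is fitted.

**2. How should she decide which inserts survived?**

She should collect basolateral medium for lactate dehydrogenase (LDH), film, wash, measure transepithelial resistance and run resazurin, all on the same inserts. She then fixes representative inserts for histology.

Viability is 100 × (sample − blank)/(vehicle − blank), with vehicle controls from the same animal and run. An insert is destroyed when low viability is corroborated by high LDH, barrier collapse or histological cell loss. No cutoff is validated, so she should start at 50%, check it against pilot histology and lock it.

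Neither resistance nor LDH alone justifies exclusion. Tissue below 200 Ω·cm² can recover, and mild stress can raise resazurin signal, so the assays must be read together.

**3. What should she fit, and how can she check it?**

Destroyed inserts stay out of both fits, however convincing their videos. She plots them with distinct symbols and reports them by dose as cytotoxic. Among survivors, low active areas stay in because they indicate impairment. Frequency is fitted only where area exceeds the noise floor and beating is visually confirmed. Otherwise, it is not quantifiable. If too few doses remain, she reports the highest no-effect and lowest effect doses.

The rule rests on limited bronchial culture evidence and needs verifying in pig tissue. She should plot both readouts against viability, watch any rebound videos, and refit with 30% and 70% cutoffs and with all inserts. Finally, she compares the effect dose with those for resistance and LDH, since unchanged frequency does not prove the tissue unharmed.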